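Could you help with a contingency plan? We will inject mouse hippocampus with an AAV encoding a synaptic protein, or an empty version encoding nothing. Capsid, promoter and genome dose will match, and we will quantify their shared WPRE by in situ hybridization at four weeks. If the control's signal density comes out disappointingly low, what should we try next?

First ask whether your marker is equally visible in both groups. When the variable under test also affects the marker, a shortfall in signal mimics a shortfall in uptake. Flies that eat blue-dyed food containing papaverine can look unfed because the color fades, although nobody knows why.

Your marker is RNA, and without an open reading frame it probably stays nuclear or decays faster. In rat substantia nigra, null vector labeling is weak and punctate while coding transcripts fill cells, even when the null dose is higher. I would suspect this in mouse hippocampus too, so you might end up repeating perfectly good surgery.

To find out, inspect the sections at high magnification with a nuclear counterstain. Set a threshold that retains single puncta, outline the labeled territory in serial sections, and compare hippocampal coverage. Also reserve early tissue for vector DNA. Similar coverage and DNA would indicate sound delivery, whereas absent or misplaced labeling would point to the injection or assay. Don't raise the dose to equalize density, since extra null vector can cause gliosis.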